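Whatever delivers a treatment can have effects of its own, which the treatment inherits if the control lacks both.

In fly larvae, the Gal4 driver that switches on a muscle transgene can itself shrink responses to packets of neurotransmitter, for unknown reasons. Comparison with wild-type animals blames the transgene.

Likewise, concentrated acid and base fed into a shallow well to switch a surfactant produce vortices that look surfactant-driven. The feeds stir the liquid even when no surfactant forms, possibly through buoyancy.

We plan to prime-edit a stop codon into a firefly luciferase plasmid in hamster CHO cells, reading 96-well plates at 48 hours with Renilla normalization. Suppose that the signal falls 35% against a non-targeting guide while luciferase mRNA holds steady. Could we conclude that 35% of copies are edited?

This baseline drops the placement of the machinery along with its task, so any consequence of placement gets counted as success. The targeted nickase corresponds to the driver or feeds, and the written stop to the transgene or surfactant. The 35% may therefore overstate editing.

In HEK293T cells, directing a nickase to a reporter can reduce protein with no edit and no drop in mRNA. The mechanism is unknown, and Renilla cannot be assumed to correct for it. In CHO cells this is a suspicion, to be checked as follows.

1. Add matched wells containing the same pegRNA and Cas9 H840A nickase without reverse transcriptase.
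2. Calculate background as 1 − K/N, where K and N are the normalized nickase and non-targeting signals.
3. Harvest DNA at 48 hours, deep-sequence the target, and quote the fraction of aligned reads carrying exactly the intended edit.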